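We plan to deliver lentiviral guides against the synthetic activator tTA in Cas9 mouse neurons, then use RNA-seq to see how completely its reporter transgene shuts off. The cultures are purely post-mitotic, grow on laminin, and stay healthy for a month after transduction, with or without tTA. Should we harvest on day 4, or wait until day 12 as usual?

Ageing cultures would be most people's concern, but yours outlast either date.

A long wait can also let an effect disappear, as when tiny clots lodge in a rat's brain vessels and are cleared within a day. In dividing CRISPR pools, a day-4 expression signature can be gone by day 7, though reports are mixed and you would need to check in any such line.

The suspected explanations require either functional cells that outgrow the knockouts, or some way to compensate. Your neurons don't divide, losing tTA doesn't kill them, and they have no native counterpart to take over at its bacterial operator sites.

Take day 12, with same-day control-guide cultures. Waiting gives editing time to finish, and the existing activator and reporter RNA time to decay.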